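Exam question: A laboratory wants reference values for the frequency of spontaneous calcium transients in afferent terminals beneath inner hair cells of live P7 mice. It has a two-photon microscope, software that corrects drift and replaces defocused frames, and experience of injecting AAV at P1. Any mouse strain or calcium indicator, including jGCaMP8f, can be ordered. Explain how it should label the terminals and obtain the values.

Model answer: Breathing movement is the familiar difficulty in live imaging, but the software already deals with it. The harder problem is that a frequency is a tally of signals that clear a noise threshold, and these signals come from minute volumes. The less reporter such a volume holds, the fewer photons it sends, and the larger an event must be to register. The tally then reflects the labelling as much as the biology.

A terminal transduced at P1 has just six days to make its indicator. If it remains dim, its weak transients will go uncounted and the reference values will be too low. Neonatal AAV9-syn-jGCaMP8f does give about one tenth of the transgenic frequency in these terminals. Low expression is the probable explanation, though it has not been tested on its own.

The laboratory should put adequate expression ahead of indicator generation and order Snap25-GCaMP6s mice, or cross Cre-dependent GCaMP6f with NeuroD1-Cre. It should record each field for at least five minutes, covering both sides of the hair cells. Peaks in ΔF/F0 count if they exceed twice the trace's standard deviation and last over 200 ms at half maximum. After pooling each hair cell's terminals and merging peaks within one second, the mean should be near one or two per minute. If it is several times lower, the first step is to plot rate against baseline brightness and noise, looking for missed events.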